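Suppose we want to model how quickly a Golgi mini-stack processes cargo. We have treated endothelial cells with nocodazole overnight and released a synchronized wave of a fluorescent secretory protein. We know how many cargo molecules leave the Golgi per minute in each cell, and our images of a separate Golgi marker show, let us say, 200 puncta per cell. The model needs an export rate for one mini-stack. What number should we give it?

Those puncta arise because the Golgi ribbon comes apart when its microtubules are lost. But the separation can stop short of single stacks. In endothelial cells, expect something like half the puncta to be apparently stable pairs, each seen as one object.

Think about what that does to our rate. A hundred singles and a hundred pairs make 300 stacks. Divide the cell's export by 200, and every stack in your model works 1.5 times too fast. In general, a paired fraction f inflates the rate by 1 + f.

So deconvolve the marker images and measure each punctum's long axis, L. One stack spans roughly 0.6 μm, a value you should calibrate, ideally by electron microscopy. Give each punctum a count of max(1, round(L/0.6 μm)), add the counts, and divide the cell's export rate by that sum. The whole-cell rate itself needs no adjustment.

Now, not every laboratory finds the same pairing, and we are assuming paired and single stacks are equivalent. Measure your own fraction, and confirm some pairs at higher resolution before fitting anything.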